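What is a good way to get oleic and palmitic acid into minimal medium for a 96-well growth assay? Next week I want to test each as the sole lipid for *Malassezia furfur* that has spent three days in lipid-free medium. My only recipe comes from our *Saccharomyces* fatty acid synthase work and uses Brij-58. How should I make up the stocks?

Use Tergitol NP-40, at a final 1% with 1 mM fatty acid. Prepare 10 mM acid in 10% Tergitol, warm it, filter it and dilute it tenfold, rewarming the palmitic stock before use.

With Brij-58, starved *M. furfur* can fail to grow in minimal medium even on usable acids. Nobody knows why, and the evidence is thinner for palmitic than for oleic acid. Tergitol supports growth with either, but not on its own. Since cells may bring lipid with them, include Tergitol-only wells and accept only growth that exceeds theirs.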